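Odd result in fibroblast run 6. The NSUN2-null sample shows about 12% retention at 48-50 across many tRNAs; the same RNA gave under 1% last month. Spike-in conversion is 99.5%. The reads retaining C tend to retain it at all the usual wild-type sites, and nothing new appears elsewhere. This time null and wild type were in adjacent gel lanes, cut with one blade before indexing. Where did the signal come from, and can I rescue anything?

Almost certainly wild-type RNA carried over at the gel, by blade or lane spillover. Whole wild-type patterns on individual reads, good conversion and last month's clean result all fit. It happened before indexing, so demultiplexing can't remove it.

- Estimate the mixture by dividing null by wild-type retention at each NSUN2 site. A consistent ratio supports carryover, and 12% against 90% would mean about 13% contamination.
- For a provisional correction, use (observed − f × wild type)/(1 − f), where f is that fraction. This can't establish residual NSUN2-site methylation, and neither can filtering out methylated reads.
- The wild type is probably usable, but check against last month for reverse carryover.

For publication, remake the null library from the original RNA, using a separate gel and fresh blade.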